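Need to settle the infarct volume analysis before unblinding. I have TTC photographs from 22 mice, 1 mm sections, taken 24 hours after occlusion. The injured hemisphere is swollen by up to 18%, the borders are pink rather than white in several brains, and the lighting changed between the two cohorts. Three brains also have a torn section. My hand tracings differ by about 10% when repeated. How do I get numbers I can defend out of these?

I'd use a fixed, automated threshold normalised to each section's healthy hemisphere, with oedema-corrected volume as the primary outcome. Write down and date the rules before unblinding.

In Fiji, set the scale and take the green channel, which separates red from white well. Express intensity relative to contralateral grey matter to reduce the lighting difference. A reasonable starting cutoff is three standard deviations above the contralateral mean, excluding normally pale white matter. Check it on a few coded brains from each cohort, then lock it, so pink borders are treated consistently.

For each section, subtract surviving ipsilateral area from contralateral area (the Swanson correction). Sum these, multiply by 1 mm, and report both cubic millimetres and percentage of the contralateral hemisphere, with swelling separately. Average both faces if you photographed them.

For torn sections, measure the pieces if all the tissue is there, and otherwise interpolate from the neighbours. Include cohort in the statistical model, and have the code holder confirm that both cohorts contain every group, since normalisation can't rescue that confound.

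Have a second blinded person process eight brains, and report the intraclass correlation and limits of agreement. Prespecify reruns with stricter and looser cutoffs, and without the three torn brains. If glare defeats thresholding, averaged tracings from two blinded raters are also defensible.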